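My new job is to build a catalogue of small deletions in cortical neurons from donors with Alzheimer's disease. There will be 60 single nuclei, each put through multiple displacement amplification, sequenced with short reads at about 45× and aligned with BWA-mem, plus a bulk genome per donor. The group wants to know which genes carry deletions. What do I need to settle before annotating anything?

A gene can only appear in my catalogue if its deletion survives the chimera filter. My instinct is to demand perfect linkage to a neighbouring heterozygous SNP, as I would for substitutions. In data like these, though, that discards around three in ten phaseable germline deletions. Whether somatic ones suffer equally is unknown, but inherited ones give me something to test against.

I'll list heterozygous deletions from bulk, find those that are phaseable in a few neurons, and score them with zero and then one reference-looking read allowed on the deletion haplotype. Deletion reads on the opposite haplotype stay disqualifying. I expect the allowance to cut misses to about 15%.

It also lets in more artefacts, which would put innocent genes on my list. So I'd screen out candidates with excess inverted reads or retained internal heterozygosity, then give each neuron a minimum read support that brings its estimated false discovery rate under 10%.

If the strict rule turns out to cost little, it stays. If I recover substantially more with the allowance, I'll build the catalogue with it and those per-cell controls.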